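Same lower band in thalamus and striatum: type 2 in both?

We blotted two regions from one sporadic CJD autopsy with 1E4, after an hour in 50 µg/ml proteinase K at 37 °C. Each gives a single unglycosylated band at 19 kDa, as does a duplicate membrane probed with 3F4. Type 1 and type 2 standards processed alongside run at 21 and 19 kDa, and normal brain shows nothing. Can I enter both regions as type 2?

Yes, you can. A 19 kDa band with 1E4 is ambiguous when the digest is light, around 5–10 µg/ml, because type 1 and protease-sensitive forms of abnormal PrP can then mimic type 2. That mimicry falls away above roughly 25 µg/ml.

Your bands survived 50 µg/ml, a dose at which your standards separate properly and normal brain is cleared, and 3F4 agrees. You are looking at the resistant core on which typing is based, so the ordinary reading applies. Enter type 2 for both thalamus and striatum.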